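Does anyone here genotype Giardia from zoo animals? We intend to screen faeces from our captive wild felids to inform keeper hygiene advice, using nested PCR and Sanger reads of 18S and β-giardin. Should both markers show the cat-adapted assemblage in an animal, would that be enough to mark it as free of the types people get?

No. Domestic cats can show F at both markers and B at glutamate dehydrogenase, so anticipate that possibility in their wild relatives and sequence all three genes from each animal.

To see how your setup performs, run every assay in replicate, with blanks, on B alone and blended with F at various ratios and dilutions in your faecal extracts. Where B is consistently recovered, record animals lacking it as "no B detected" to that ratio. Otherwise, leave their status undetermined. Do not mark any animal as free of zoonotic types.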